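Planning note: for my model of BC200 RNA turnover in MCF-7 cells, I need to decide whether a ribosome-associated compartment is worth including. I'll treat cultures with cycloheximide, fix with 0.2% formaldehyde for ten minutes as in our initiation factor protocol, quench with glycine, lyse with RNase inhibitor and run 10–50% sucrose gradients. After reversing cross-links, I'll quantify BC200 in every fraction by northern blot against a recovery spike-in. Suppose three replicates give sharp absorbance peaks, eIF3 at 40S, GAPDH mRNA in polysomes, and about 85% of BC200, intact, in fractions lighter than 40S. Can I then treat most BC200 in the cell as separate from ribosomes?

The gradient tells me where BC200 sits after lysis and hours of centrifugation, while my model needs its location in the cell. Degradation could put fragments at the top, but the northern shows intact RNA. Uneven extraction is covered by the spike-in. Sharp peaks and polysomal GAPDH argue against runoff or general collapse of polysomes, and three replicates make a fluke unlikely.

That leaves dissociation. A complex that exchanges quickly will come apart on dilution and sedimentation unless it has been cross-linked, and the released BC200 particle would run lighter than 40S, intact and fully recovered. That is exactly the result I am imagining, and it would replicate well.

Does eIF3 at 40S exclude this? It is a large protein complex with extensive contacts on the subunit, and the fixation protocol was chosen for such factors. BC200 could be attached through RNA contacts or a bridge such as poly(A)-binding protein, with every labile link needing to be captured. Formaldehyde efficiency depends strongly on the contact, so retaining eIF3 at 0.2% gives me no estimate of BC200 retention. If, for illustration, 60% were bound in the cell and a quarter of that survived, I would see the same 85% in light fractions. The ambiguity is large enough to reverse my modeling decision.

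I can probe it by raising the formaldehyde concentration. A light fraction that stays near 85% while the profiles remain resolved would support a mostly separate pool, whereas a shift into ribosomal fractions would suggest that the original protocol lost bound RNA. Stronger fixation can also trap bystanders, so I need to reprobe the blots for a small RNA that should stay off ribosomes.

As it stands, the risk of mistaking released BC200 for free BC200 is too substantial to call most of it separate. I'll keep the ribosome-associated compartment provisionally and run the fixation series with that negative control before deciding.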